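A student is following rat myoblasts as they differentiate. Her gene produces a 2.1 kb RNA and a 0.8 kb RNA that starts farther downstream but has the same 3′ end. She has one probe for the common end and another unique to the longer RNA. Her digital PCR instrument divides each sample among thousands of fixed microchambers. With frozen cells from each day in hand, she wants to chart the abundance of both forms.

Two regions share a chamber more often than chance predicts when they are physically joined at loading.

**1. How should she prepare the cDNA, and why?**

She needs one unbroken copy per transcript. Routine hexamer priming scatters a long RNA's regions among separate cDNAs, as does pooling reverse primers. She should therefore use one gene-specific primer immediately downstream of the common amplicon.

She extracts RNA cold with gentle pipetting, aims for an integrity number above 9, and copies about 500 ng of DNase-treated RNA in a tube with SuperScript IV. This suits cellular transcripts up to nearly 3 kb. For two-region integrity testing of purified synthetic RNA, one-step with Poisson-corrected linkage is a candidate even near 9 kb.

**2. How does she obtain counts?**

She uses a dilution series to bring positive chambers below 20%. She combines cDNA with her instrument's master mix, starting at 900 nM per primer and 250 nM per probe, then loads, seals, cycles and reads the array.

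Long molecules per chamber approximate −ln(1 − f), where f is the double-positive fraction of all chambers. Chambers with only the common signal represent the short form. She divides copies per chamber by chamber volume and corrects for dilution. If the long share drops with further dilution, she should suspect chance sharing.

**3. What would justify trusting them?**

Both one-step and two-step workflows can misread intact RNA as pieces, with unexplained differences among laboratories. This recipe also comes from droplets, so she must check it in chambers. Full-length DNA should yield under about 6% partial patterns, and a full-length synthetic RNA's Poisson-corrected intact fraction should approach its electrophoresis value. Knocking down the long form should leave short-form counts unchanged. Even then, absolute conversion efficiency remains unmeasured, and she sees only molecules retaining the priming site.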